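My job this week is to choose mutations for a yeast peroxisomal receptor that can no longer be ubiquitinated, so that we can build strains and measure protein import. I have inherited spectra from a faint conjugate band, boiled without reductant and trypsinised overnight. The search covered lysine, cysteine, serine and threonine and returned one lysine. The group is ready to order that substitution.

Ordering only that mutant could leave an undetected acceptor intact. Cysteine and serine conjugates can survive boiling and in-gel trypsin when abundant, but ours was faint, and heat and overnight alkali remove esters. I'll repeat with room-temperature SDS, omitting thiols and iodoacetamide, beside a charged E2 and its active-site serine mutant. If those standards lack diglycine, I'll fix the preparation. If they work, lability still isn't excluded, so I'll try Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C, checking its untested recovery on them before choosing mutations.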